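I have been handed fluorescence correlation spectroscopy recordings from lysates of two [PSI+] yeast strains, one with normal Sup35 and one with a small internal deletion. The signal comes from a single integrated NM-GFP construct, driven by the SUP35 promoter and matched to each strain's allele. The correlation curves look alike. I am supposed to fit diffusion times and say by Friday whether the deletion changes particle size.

The fluorescent molecule here is NM, which lacks Sup35's folded C-terminal domain, and it was present while the cells built these particles. Such a fragment can cancel a size difference caused by a mutation, even when copy number, promoter and allele are all properly controlled. Using a spectrometer instead of a gel does not help, since the particles themselves would have changed before lysis.

I can fit the curves, but I will label the results as applying to cells containing NM-GFP. To answer the actual question, I need both strains without that construct. I will compare them at matched Sup35 levels on a semi-denaturing agarose gel, using a Sup35 antibody.

If we still want diffusion times, I will ask for fluorescent full-length versions of both alleles. GFP is bulky, so these must first reproduce the direction and approximate extent of any untagged difference on the same gel.

I should not promise a hidden effect. Masking is established for only one deletion, prion variant and background, and the untagged strains may look alike too.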